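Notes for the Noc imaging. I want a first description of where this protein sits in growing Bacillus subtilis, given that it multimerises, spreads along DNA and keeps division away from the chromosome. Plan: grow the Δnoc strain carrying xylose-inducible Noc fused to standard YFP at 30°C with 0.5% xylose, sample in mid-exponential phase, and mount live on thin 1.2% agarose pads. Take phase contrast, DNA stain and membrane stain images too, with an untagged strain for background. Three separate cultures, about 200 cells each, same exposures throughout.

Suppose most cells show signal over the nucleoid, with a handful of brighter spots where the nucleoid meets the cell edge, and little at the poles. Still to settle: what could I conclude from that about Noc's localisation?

What I'm imaging is the local concentration of YFP. Free YFP would fill the cytoplasm, poles included, and the untagged strain covers autofluorescence and, if stained alike, dye bleed-through. Signal following the nucleoid therefore points to DNA-associated fusion protein.

Could the tag make the spots? Standard YFP dimerises weakly, and packing it along DNA on a multimeric protein could tighten clusters, especially if induction exceeds native levels. That might alter their number and brightness. To explain the whole pattern, though, it would also have to place them at the cell edge, and YFP has no particular membrane affinity. Ordinary aggregates tend to collect in nucleoid-free poles, where I see little. I think exaggeration of real clusters is more plausible than an invented location.

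I would conclude that Noc-YFP associates with the nucleoid, is largely absent from the poles, and concentrates locally where the nucleoid approaches the membrane. That is a sound first description and suggests a link to the cell periphery, without demonstrating membrane binding. Before treating the spots' size or number as native properties, I would compare a monomeric A206K fusion at near-native expression and check that it complements Δnoc.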